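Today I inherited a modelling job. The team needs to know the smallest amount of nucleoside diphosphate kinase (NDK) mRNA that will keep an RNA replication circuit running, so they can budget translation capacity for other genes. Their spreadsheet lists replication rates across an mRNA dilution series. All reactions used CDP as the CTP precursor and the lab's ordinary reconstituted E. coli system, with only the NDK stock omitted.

A quick fit could badly underestimate the mRNA requirement by crediting the gene with CTP made by contaminating host enzyme. I need the series repeated, including zero mRNA, in a cleaner system. Above all, I will have trigger factor removed, because we can translate without it and its NDK activity can survive demanding purification. The other tagged proteins need two stringent affinity passes, and the ribosomes need washing with salt and detergent. That will probably cost some translation output, so I must calculate the budget from the cleaned mixture's own yield.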